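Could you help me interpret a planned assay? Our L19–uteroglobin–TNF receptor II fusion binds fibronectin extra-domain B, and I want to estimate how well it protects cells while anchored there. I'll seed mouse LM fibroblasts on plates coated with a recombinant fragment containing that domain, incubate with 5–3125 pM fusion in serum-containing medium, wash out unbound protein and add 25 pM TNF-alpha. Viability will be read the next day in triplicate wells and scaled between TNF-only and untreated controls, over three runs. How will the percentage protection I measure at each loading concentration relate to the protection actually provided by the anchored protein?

Let's put rough amounts on the board, assuming 100 µL per well. We add 2.5 fmol of TNF after loading 0.5 to 310 fmol of fusion. A decent coating offers something like 1,000 fmol of extra-domain B, so anchoring sites probably won't run out. At the lowest loading we have too little inhibitor, while at the highest we could have a large excess even with partial capture.

Could fusion come off overnight and protect from solution? L19 binds tightly, the dimer has two arms, and the coating, equivalent to roughly 10 nM, favours rebinding. If 1% were free, we would have at most about 1 pM at a 125 pM loading, against 25 pM TNF. At the top loading we might approach the TNF concentration, but a hundred times more would remain anchored, and protection should already be near its plateau. Likewise, washes giving a thousandfold dilution leave at most 3 pM.

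Could TNF reach the cells before the inhibitor catches it? Diffusion through 3 mm of medium takes many hours, so the well won't be cleared quickly. But cells and inhibitor share the same floor, and diffusion across a cell's width takes seconds, so the coating can deplete TNF locally. Whatever escapes is a real limit of anchored protection, which we want the assay to register.

We also need enough killing to scale against. Our TNF is roughly 1 ng/mL, a reasonable challenge for these sensitive cells. The TNF-only wells will show whether overnight killing needs actinomycin D, which we would then add throughout.

So we should expect measured protection to track the anchored protein's actual protection closely, from little at 5 pM towards a plateau at the higher loadings. We should report the midpoint as a loading concentration, since we haven't measured how much fusion was retained.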